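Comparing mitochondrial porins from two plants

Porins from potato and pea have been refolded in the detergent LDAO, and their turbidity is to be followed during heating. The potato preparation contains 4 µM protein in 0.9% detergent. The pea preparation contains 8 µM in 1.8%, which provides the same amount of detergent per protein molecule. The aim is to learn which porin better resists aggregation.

Equal ratios do not make these samples comparable. Doubling both concentrations can raise the aggregation midpoint, apparently because added detergent protects more than added protein harms, even when micelles are already plentiful. The evidence comes from one barrel in one detergent, so test your own system. Vary protein about fivefold at constant LDAO, then vary both about eightfold at constant ratio. Plot midpoint against concentration for each series, since the first may fall while the second rises. Finally, compare well-folded samples of both porins at identical protein concentration, detergent concentration and heating rate.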